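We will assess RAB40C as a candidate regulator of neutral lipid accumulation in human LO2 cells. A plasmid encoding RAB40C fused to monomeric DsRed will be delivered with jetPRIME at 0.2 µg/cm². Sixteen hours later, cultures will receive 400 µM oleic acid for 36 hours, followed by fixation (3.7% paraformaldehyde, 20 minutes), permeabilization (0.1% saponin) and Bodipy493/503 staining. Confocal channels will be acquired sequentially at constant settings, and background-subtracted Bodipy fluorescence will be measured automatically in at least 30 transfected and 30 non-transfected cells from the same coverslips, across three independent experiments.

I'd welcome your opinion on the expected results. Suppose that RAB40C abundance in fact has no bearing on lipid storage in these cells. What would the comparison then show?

If RAB40C has no effect, any systematic difference must come from something else that separates red cells from their neighbours. Sharing a coverslip gives both groups the same oleate, fixation, saponin and staining, so any lipid loss or staining variation should affect them alike.

The main candidate is transfection or tag expression itself. Cationic reagents and heavy protein expression can stress cells, and stress can alter droplets. However, the neighbours are also exposed to jetPRIME complexes, the DNA dose is ordinary, and monomeric DsRed has no lipid-related activity. Above all, 36 hours in 400 µM oleate drives extensive triglyceride storage. A stress response noticeable in lean cells would have to alter that large load substantially to mimic a regulator. A small shift, including one from differences in cell size or cycle stage, is possible, but a large one is unlikely in healthy, moderately expressing cells.

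Optical crosstalk is the other candidate, since some DsRed variants have a green-emitting form that sequential acquisition would not exclude. That emission should be faint beside Bodipy in oleate-loaded droplets, and sequential acquisition with suitable emission windows removes most ordinary bleed-through. It is unlikely to move the result appreciably.

The comparison should therefore show abundant droplets in both groups, with broadly overlapping Bodipy distributions and a transfected to non-transfected ratio near one. Individual experiments could differ by roughly 10–20% in either direction, given the variability of storage between cells and samples of about 30, but no substantial, consistent shift is expected. A DsRed-only transfection would be useful for attributing a difference if one appeared, but its absence does not change this prediction.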